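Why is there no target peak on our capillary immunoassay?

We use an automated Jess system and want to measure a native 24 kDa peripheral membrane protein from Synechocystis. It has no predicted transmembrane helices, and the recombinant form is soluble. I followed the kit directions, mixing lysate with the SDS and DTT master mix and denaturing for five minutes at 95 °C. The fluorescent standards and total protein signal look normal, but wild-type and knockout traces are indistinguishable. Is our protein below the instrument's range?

It may be, but test the heating step first. Your samples are heated in SDS just as they would be for a western, and that can eliminate the signal of a membrane-associated protein even if it is small and soluble. Any such loss occurs in the tube, so capillaries offer no protection. Fluorescent standards and bulk protein can look normal regardless.

Prepare fresh wild-type and knockout lysates by sonicating on ice with protease inhibitors. Add master mix, then split each into a portion kept at room temperature for 10–15 minutes and a portion given the usual 95 °C for 5 minutes. Run them promptly at equal concentrations on the same plate, including recombinant protein under both treatments. Check that the internal standards are assigned correctly in the unheated capillaries.

Accept a peak only if the knockout lacks it, since apparent mass can shift without heat. Choose the treatment with the larger specific peak, keeping the kit protocol if they match. This effect is not widely documented, so yours may be unaffected. If both fail, try unheated membranes and spike unheated lysate to establish your detection limit.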